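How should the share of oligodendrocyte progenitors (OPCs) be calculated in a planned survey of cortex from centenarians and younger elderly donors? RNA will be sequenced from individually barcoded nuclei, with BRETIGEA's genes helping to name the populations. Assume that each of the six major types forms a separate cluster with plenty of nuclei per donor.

In bulk tissue, a marker's signal is roughly abundance times expression per cell, plus noise. Inferring abundance therefore relies on markers rising and falling together across samples, which BRETIGEA's OPC markers scarcely do in aged cortex.

Here, barcodes tie transcripts to individual nuclei, so that inference is unnecessary. Each nucleus contributes one count to its cluster. If a donor yields N nuclei, of which k are OPCs, their share of recovered nuclei is k/N. Compare these shares with donors as replicates, and keep OPCs alongside the other five types.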